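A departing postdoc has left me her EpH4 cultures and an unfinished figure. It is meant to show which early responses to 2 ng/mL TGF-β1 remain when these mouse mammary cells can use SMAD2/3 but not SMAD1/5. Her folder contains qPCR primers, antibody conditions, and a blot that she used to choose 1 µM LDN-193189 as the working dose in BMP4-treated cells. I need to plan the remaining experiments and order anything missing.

Her dose was validated against BMP4, but the figure uses TGF-β1. With that ligand, TGFBR1 activates ACVR1, and the same dose only partly reduces SMAD1/5 phosphorylation. Inhibited ACVR1 may still bring SMAD1/5 close enough for TGFBR1 to phosphorylate it weakly, though this is a hypothesis. A gene sustained by that remainder could look independent of SMAD1/5. I need to order SB-431542, because slight TGFBR1 inhibition removes the remainder at little cost to SMAD2.

First, I will run a time course to locate the phospho-SMAD1/5 peak, expected near one hour. Harvesting late could make natural decay look like inhibition.

Second, I will prepare the essential condition, which is 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. DMH1 at 1 µM could replace the LDN-193189.

Third, I will set unstimulated cells beside cells given TGF-β1 with vehicle, either inhibitor, the pair, or 10 µM SB-431542 to block both arms. Repeating BMP4 with and without LDN-193189 will keep me from blaming a lingering band on spoiled drug.

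Fourth, I will blot for phospho-SMAD1/5 and phospho-SMAD2, normalize for loading, and compute the response remaining as (inhibited − unstimulated) / (TGF-β alone − unstimulated). I have no dependable figure for how much LDN-193189 leaves, so this needs measuring.

Fifth, I will titrate SB-431542 within the pair, since the range rests on only a few mammary lines. The right dose is the lowest that returns phospho-SMAD1/5 to its resting level while phospho-SMAD2 stays close to its uninhibited level.

Sixth, I will check transcripts. Id1 and Id3 should lose most of their induction, while the SMAD3 target Junb should still respond. A weakened Junb response means that I must reduce the SB-431542.

Finally, I will confirm the main findings in cells lacking both Smad1 and Smad5 if I can, because incomplete knockdown could hide a real requirement.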